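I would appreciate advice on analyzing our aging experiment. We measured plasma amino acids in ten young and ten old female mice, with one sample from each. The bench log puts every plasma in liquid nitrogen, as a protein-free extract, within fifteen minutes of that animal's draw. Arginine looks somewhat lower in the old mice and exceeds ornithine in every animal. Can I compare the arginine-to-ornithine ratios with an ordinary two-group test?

Yes, you can. These ratios become misleading when mouse blood waits before separation: a couple of hours, even on ice after a clean draw, can push arginine beneath 20 µM and ornithine beyond 150 µM, probably through arginase activity. Your log shows that each sample was separated, cleared of protein and frozen within minutes, so that wait never occurred.

Calculate the ratio for each mouse, plot the individual values, and compare the log ratios with Welch's t-test. Report the fold difference between ages with its confidence interval, alongside both concentrations.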